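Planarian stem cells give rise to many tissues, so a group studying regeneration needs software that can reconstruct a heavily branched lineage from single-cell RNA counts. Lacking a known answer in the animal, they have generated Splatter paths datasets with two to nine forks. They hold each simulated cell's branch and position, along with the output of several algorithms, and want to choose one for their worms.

Start from how the counts arise. In log-expression space, each waypoint is its parent plus a random change. Two successive changes, u and v, give a squared displacement of |u|² + |v|² + 2u·v. Splatter does not require u·v to be positive, so a path can turn back. Projection then discards some of the separation that remains.

A binary tree with a root segment and b forks has 2b + 1 segments and 2b(b − 1) pairs sharing no branchpoint. Opportunities for accidental contact thus grow faster than the tree itself. Algorithms differ greatly in how readily they cross these contacts, so accuracy plotted against b mixes two effects. The procedure follows from separating them.

1. Measure contact first. Colour embeddings by true branch and compute S = (nearest-neighbour edges between branches sharing no branchpoint)/(all nearest-neighbour edges), in normalized expression and each embedding. High S everywhere implicates the simulation, while high S in one embedding implicates that embedding.
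2. Since projection can create contact, retain more dimensions as b rises and test sensitivity to that choice.
3. Plot S against b, then accuracy against S within each b. Restrict the main comparison to levels with low S and present the rest separately. This restriction does most to make the ranking interpretable.
4. Since any generator has quirks, repeat with a different construction, such as PROSSTT. Check S again and keep cells per branch constant.
5. Score branch assignment by normalized mutual information, which penalizes splitting and merging. Parallel branches have no common order, so score pseudotime along the longest true trajectory using gamma = (C − D)/(C + D), where C and D count concordant and discordant cell pairs.
6. Choose an algorithm whose lead survives on separated trees from both generators. Tolerating overlap matters only if the worm's cell states also converge, in which case keep those datasets.

The supporting evidence is limited and comes from PROSSTT's developers, and S is unvalidated, so check it against your plots. If the branches separate properly, the decline needs another explanation.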